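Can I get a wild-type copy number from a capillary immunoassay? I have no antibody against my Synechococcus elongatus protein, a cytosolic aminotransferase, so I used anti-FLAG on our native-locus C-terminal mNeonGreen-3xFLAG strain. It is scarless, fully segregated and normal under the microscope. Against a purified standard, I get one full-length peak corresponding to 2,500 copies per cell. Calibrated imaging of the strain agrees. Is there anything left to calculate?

Best answer: Yes, there is one more division, and it takes your estimate to about 5,000.

Both instruments measured the engineered cells, so their agreement shows only that you counted the fusion well. In S. elongatus, adding that tag at the C terminus tends to leave around half as much protein as the parent has. Keeping the native regulatory sequences does not prevent this. Your single peak argues against accumulated FLAG-bearing fragments, but says nothing about how much protein an untagged cell holds.

Use wild-type copies = tagged copies / r, where r is the protein's abundance in the tagged strain relative to wild type. Taking r as 0.5 gives 2,500 / 0.5 = 5,000.

State that assumption, because it has not been established across the proteome, and no loss remains possible. You can test it without an antibody. Grow both strains together, with about four replicates each, and submit whole-cell lysates for mass spectrometry. The ratio of their shared native peptides, normalized to the bulk proteome, is your own r.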